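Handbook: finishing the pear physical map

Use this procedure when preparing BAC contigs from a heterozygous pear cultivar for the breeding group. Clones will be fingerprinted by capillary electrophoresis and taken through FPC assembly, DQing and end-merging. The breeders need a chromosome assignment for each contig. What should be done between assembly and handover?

1. Keep the pre-merge build. In heterozygous grapevine, contigs joining different chromosomes can form early, stay rich in questionable (Q) clones after DQing and survive 1e-60, escaping both merge audits and stricter rebuilds. Treat this as a risk to check in pear.
2. Obtain BAC end sequences for independent positions. Align repeat-masked reads to a pear reference at 90% identity over 80% of length, with fewer than 5 hits. Retain consistently oriented pairs under 300 kbp apart.
3. Call a chimera when two chromosomes each anchor at least two clones, since one stray clone is insufficient. Find the join in the saved build to learn which stage needs auditing.
4. Divide Q clones by total clones. Because results vary among labs, compare chimera rates at 20% or above with those in low-Q contigs of similar size and anchor count. If more than a handful of chimeras show a clear excess, try inspecting high-Q contigs first. Otherwise, screen broadly.
5. Rebuild confirmed chimeras at 1e-60 and divide any survivors by their anchors. Hand over each piece once it maps to one region.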